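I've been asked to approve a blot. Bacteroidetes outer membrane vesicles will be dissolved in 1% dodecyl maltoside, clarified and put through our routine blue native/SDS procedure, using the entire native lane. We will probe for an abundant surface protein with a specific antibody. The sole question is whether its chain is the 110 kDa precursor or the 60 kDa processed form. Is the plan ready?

This is a crude extract entering a separation with all its dissolved bulk, which can drag sharp zones into streaks. Vesicle extracts may well do that in the native dimension, perhaps because of their lipid. If I needed aligned spots to identify partners, I would dilute in 0.5% dodecyl maltoside and reconcentrate on a 100 kDa filter first.

But which axis holds my answer? Native smearing spreads the signal sideways, whereas chain length is read from how far it descends through the SDS gel. A streak at 60 kDa is just as distinct from 110 kDa as a spot would be, and I am claiming nothing about complexes. I'll run the plan unchanged and read the signal's height against the denatured markers.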